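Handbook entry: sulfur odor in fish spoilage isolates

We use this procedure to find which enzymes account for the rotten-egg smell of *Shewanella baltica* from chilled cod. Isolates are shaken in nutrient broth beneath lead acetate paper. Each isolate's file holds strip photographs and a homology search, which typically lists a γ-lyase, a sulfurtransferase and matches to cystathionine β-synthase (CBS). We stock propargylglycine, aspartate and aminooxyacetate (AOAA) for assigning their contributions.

A hasty report would count every CBS match as a sulfide source and expect AOAA to lighten the paper. These matches are often the cysteine synthases CysK and CysM, which consume sulfide, so AOAA can darken it.

1. Label each hit as a producer or consumer from its annotated reaction, because the paper records production minus consumption.
2. Predict a rise with AOAA if the matches are cysteine synthases and another producer stays active. AOAA attacks their cofactor, pyridoxal phosphate.
3. Compare untreated cultures with separate treatments of 50 μM AOAA, 7.5 mM propargylglycine and 3 mM aspartate. Rich broth does not rule out a rise: in *S. oneidensis*, this AOAA dose or loss of cysK increases H₂S even in LB.
4. Expose 2% lead acetate strips for about 20 hours and normalize to cell density. Keep controls pale, since saturation hides increases.
5. Quantify with methylene blue and titrate AOAA, because higher doses may also block γ-lyases.
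6. Test a cysK deletion and its complement, since the evidence comes from one species and the target is inferred. If CysK is the target, the mutant should release more H₂S and respond little to AOAA.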